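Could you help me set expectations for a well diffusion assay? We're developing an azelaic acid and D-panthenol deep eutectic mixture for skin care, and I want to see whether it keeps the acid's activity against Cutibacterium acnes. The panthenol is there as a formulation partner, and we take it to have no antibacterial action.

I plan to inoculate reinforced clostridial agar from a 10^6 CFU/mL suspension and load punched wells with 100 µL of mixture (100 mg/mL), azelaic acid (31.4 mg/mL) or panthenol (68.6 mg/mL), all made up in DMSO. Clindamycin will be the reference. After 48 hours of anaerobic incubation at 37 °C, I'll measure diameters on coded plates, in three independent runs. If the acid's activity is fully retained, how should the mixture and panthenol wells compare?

The mixture should give a clear zone about as wide as that of azelaic acid alone, while the panthenol wells should show growth up to, or very near, the edge.

Your mixture and acid wells each deliver 3.14 mg of azelaic acid. Once the eutectic is dissolved and enters the watery agar, its components should diffuse largely independently, so equal activity should give similar diameters.

The DMSO could confuse this if it cleared a sizeable zone itself, but that takes sustained concentrations of roughly several percent or more. It spreads away from the well within hours, whereas C. acnes needs days to form a lawn, and 100 µL dispersed through a typical 20 mL plate is only about 0.5%. At most, expect a thin rim. All three wells also receive essentially the same solvent load, so the inactive panthenol well already shows you what DMSO contributes.

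Across your three runs, a mixture zone that matches the acid's and clearly exceeds the panthenol's is the pattern expected for retained activity.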